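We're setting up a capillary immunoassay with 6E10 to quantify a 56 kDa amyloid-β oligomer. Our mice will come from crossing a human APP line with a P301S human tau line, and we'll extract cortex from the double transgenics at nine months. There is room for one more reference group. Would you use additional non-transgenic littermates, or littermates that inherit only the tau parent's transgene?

Your instrument will report one peak for everything it detects at a given size. When two sources can feed a peak, a reference lacking both looks reassuring and distinguishes neither. DNA repair assays suffer from this: nicks in unrepaired DNA can generate the same fragments as true repair, and omitting the nicking enzyme removes the false signal along with the true one.

Non-transgenic mice would be that kind of reference. Anything caused by human tau would be booked as oligomer, making your estimate too high.

Take the tau-only littermates. On conventional blots, their kind of brain can give a 6E10 band around 55 kDa without any human APP, possibly by cross-reaction with tau. The evidence is thin, and for capillaries I can only suspect it. Extract them identically, run them with and without primary antibody, and confirm that their human tau is at least as abundant as in the doubles. If they give a primary-dependent peak at your position, don't count that peak as oligomer until you've tested it by tau immunodepletion against a mock depletion.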